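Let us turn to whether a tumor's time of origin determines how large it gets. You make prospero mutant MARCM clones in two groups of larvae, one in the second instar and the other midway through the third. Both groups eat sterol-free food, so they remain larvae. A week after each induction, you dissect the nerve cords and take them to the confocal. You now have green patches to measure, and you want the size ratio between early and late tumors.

If you simply measure those patches, expect to exaggerate the ratio. Most early clones contain Chinmo-positive cells that keep them growing. Late clones almost never do, and their neuroblasts slip into something resembling quiescence. Many go dark, possibly because transcription slows, but a Miranda antibody still reveals them. Your undercount therefore falls hardest on the late group.

So let Miranda tell you where the tumor is, and never mask with GFP. Induce sparsely, image the whole cord, and follow each continuous cluster of supernumerary neuroblasts through the stack. Count them all, including those with nuclear Miranda. Recognize normal neuroblasts by their isolated, predictable positions in controls matched for age and food, and give totals with and without doubtful cells. Take your size ratio from these counts.

Now ask what fraction, f, of those cells is green. GFP alone misses 1 − f. Measure it separately in each group, because no universal correction exists.

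Remember that equating clusters with clones remains an inference. Check it in three-day clones, where both counts should agree.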